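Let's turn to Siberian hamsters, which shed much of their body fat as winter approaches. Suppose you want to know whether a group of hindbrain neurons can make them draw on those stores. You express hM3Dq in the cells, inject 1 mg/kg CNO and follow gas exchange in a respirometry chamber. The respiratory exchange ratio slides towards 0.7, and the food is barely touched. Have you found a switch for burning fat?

You can't tell yet, because a hamster slipping into torpor would give you the same record. Drive brainstem neurons hard enough and an animal may cool, stop eating and tick over on fat. The ratio only tells you fat's share of the fuel, and a bigger share of a smaller fire may be no extra fat at all.

So turn the stimulus down. Give vehicle, then try 0.03, 0.1, 0.3 and 1 mg/kg on separate days, varying the order. Take body temperature beforehand, at two hours and at twenty-four. With your gases in millilitres per hour, add 3.941 times oxygen uptake to 1.106 times carbon dioxide output and divide by a thousand. That's expenditure in kilocalories per hour. Look at every hour, since a daily mean can swallow a short dip.

Build your argument on the smallest effective dose that leaves both warmth and expenditure intact, and repeat it without food, since fasting alone lowers the ratio. I've borrowed these doses from a single mouse circuit, so you must find the hamster's threshold yourself.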